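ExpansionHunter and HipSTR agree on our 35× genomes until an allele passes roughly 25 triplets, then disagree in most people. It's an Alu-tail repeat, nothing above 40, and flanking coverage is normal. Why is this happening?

Most likely you're running out of usable spanning reads, and neither caller may be sizing the longer alleles correctly. HipSTR needs reads that cross the whole repeat with good sequence on both sides. At 25 triplets, the repeat takes up half of a 150 bp read, and the remainder includes Alu sequence and often a poly(A) stretch, which anchor poorly. Normal flanking coverage doesn't exclude this. ExpansionHunter also uses partly spanning reads, so it is more likely to detect the long allele, though its exact size may often be off.

The direction of the disagreement is the quickest way to separate the causes:

1. If HipSTR calls a homozygote, or two short alleles one unit apart, it has probably dropped the long allele. Look for reduced depth in its output and soft-clipped reads in IGV. Relaxing read filters may recover some calls, but can't replace reads that mapped elsewhere, so I'd use ExpansionHunter for these, as an approximate size only.
2. If ExpansionHunter runs long with wide intervals and few spanning reads, it may be overinterpreting poor reads or ones from other Alus. Inspect them in REViewer, remove any off-target regions from the catalogue entry, and require support from reads or mates in unique sequence.
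3. If the difference is a consistent offset, the long alleles may carry an interruption or a different poly(A) length that the tools count differently. A simple boundary mismatch would affect short alleles too. Compare HipSTR's allele sequences with the reads, then define the adjacent tracts separately in ExpansionHunter.

Where exact length matters, sequence deep long-read amplicons from everyone you're comparing, since a missed allele can look like a clean homozygote. Put the primers in unique sequence outside the Alu and genotype with a caller such as TRGT. Nanopore counts can be offset at any depth, so use one basecalling model and check 12 to 20 samples by fluorescent PCR and capillary electrophoresis, covering 20 to 40 triplets. Sequence a couple of alleles by Sanger to calibrate, since fragment size includes the poly(A).

Before trusting either short-read caller's counts, plot them against validated amplicon counts in a few dozen people, favouring longer alleles and including a few concordant calls. If approximate lengths will do, analyse the genomes as short versus long. Avoid keeping only concordant calls, which would selectively discard your long alleles.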